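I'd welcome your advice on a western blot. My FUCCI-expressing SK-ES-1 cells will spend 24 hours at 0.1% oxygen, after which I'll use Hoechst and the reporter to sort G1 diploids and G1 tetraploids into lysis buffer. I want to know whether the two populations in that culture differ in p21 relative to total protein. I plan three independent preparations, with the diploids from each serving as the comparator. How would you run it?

Use the diploids from the same hypoxic culture, just as you propose. They share the tetraploids' exposure, staining and handling, which is what your question calls for.

Such diploids become a poor control when they are grown on. In this line, their nuclei enlarge to resemble the tetraploids' after 6–10 passages in normal oxygen, and experiments on expanded fractions need a never-exposed reference. Your cells go straight into lysis buffer. Whatever causes that later change, it has no opportunity to act in a lysate, so you need no passage-matched cultures or second round of measurements.

Exclude doublets, set the gates with both Hoechst and FUCCI so that diploid G2/M cells stay out of the tetraploid tube, and make your usual check of sort purity. Collect both fractions during the same run and keep the lysates cold, with protease inhibitors. Load equal protein, with each pair on the same gel, and normalise p21 to a total protein stain. Report the tetraploid-to-diploid ratio for each preparation, keeping the exposed diploids as your control.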